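A platelet given a little myosin inhibitor pulls on its support with about half the usual force, yet spreads into a normal shape. Building that shape probably takes very little motor activity. The defect is found by measuring force, or by resolving the molecular packing inside the cell.

Prostate cancer cells on an androgen receptor blocker are slower to gather RNA and protein into stress granules when the receptor is knocked down. Harsh chemical stress erases the difference, probably by overriding the receptor's help. In both cases, an impaired system can still deliver everything that the test demands.

Users of our hearing facility should keep these cases in mind for requests like this one.

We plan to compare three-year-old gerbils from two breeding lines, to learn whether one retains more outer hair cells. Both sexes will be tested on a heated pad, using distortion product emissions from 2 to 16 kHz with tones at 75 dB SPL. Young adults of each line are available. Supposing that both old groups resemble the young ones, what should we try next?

Your comparison rests on a strongly driven response, and such responses can stay near their maximum despite considerable damage. Emission size is your platelet shape, and the loud tones are your harsh stress. You could therefore declare two lines equally intact when one has lost far more cells. Gentler tones may separate them, as gentler stress does for granules, but they cannot tell missing cells from malfunctioning ones.

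In ageing mice that hear well, emissions can stay almost unchanged with half or more of the outer hair cells absent at the matching place, and loss can start at the apex. The reason is uncertain, and in gerbils this is a suspicion to check. We recommend adding lower levels to the final recording and then fixing those same ears. Stain whole mounts with phalloidin and a hair cell marker, count 100-micrometre fields along the entire spiral, and compare each position with young animals of the same line.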